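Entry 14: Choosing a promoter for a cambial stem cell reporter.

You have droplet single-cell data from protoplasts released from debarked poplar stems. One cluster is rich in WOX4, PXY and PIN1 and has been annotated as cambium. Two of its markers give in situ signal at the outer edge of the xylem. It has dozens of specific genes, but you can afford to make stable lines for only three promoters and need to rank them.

Debarked samples retain few cambial initials, so differentiating rays, which also express WOX4, PXY and PIN1, can rank highest for these genes. Your promoters might therefore report rays. The staining is inconclusive because rays cross young xylem.

Before ranking, sequence laser-microdissected fibers, vessels and rays from matching internodes, taking rays from the center of tangential sections to avoid fibers. Identify each endpoint by agreement between transcriptome-wide correlation and the number of shared upregulated genes (adjusted P below 0.05, at least twofold).

If your cluster matches rays and expresses photosynthesis genes, drop its promoters. Trace endpoint genes backward to candidate ray and fusiform precursors, which remain provisional without lineage tracing. If ANT and PEAR1 are nearly absent, resample with the bark side included before choosing stem cell promoters.

Findings differ among laboratories, so check your own material. Without references, look for photosynthesis expression and probe signal following rays in tangential sections. Together these indicate putative ray parenchyma. If the evidence is unclear, leave the cluster unnamed and postpone cloning.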